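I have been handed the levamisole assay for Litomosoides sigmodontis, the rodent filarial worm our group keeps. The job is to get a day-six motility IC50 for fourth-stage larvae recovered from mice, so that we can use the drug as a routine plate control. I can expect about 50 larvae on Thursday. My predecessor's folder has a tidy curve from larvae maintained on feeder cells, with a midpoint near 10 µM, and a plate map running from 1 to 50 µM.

The curve in that folder came from worms that did their developing in a dish, and I need to think about what that means. Heartworm larvae can wriggle on feeder cells for weeks while remaining undersized and moulting badly. Their host-reared counterparts can be much harder to paralyse, by around a hundredfold or more for moxidectin. Levamisole seems to shift the same way, by an uncertain amount. Frailty is the likely explanation, but the evidence is slim and concerns another species. I cannot borrow a multiplier, and I cannot trust a plate that ends at five times the old midpoint.

The range is therefore my main decision. Going 300 to 1,000 times above 10 µM means 3 to 10 mM, if the medium tolerates it.

First, before Thursday, I will prepare those top concentrations in complete medium, incubate them and look for precipitate. At millimolar levels I should check pH and osmolality as well, and remember that effects may be nonspecific.

Second, I will put about seven larvae each into vehicle, 10, 100, 300, 1,000 and 3,000 µM, and 10,000 µM if it is usable. That keeps one dose at the old midpoint in case nothing shifts. The vehicle will match the highest solvent content, and I will list concentrations as nominal.

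Third, I will run cultured larvae of the same age alongside, adding their usual low doses. Measuring length and scoring moults will tell me whether the groups really developed differently.

Fourth, on day six I will fit percentage immotile to bottom + (top − bottom) × C/(IC50 + C), with C as concentration. I want observations above and below 50%. If they all fall short, I will write that the IC50 exceeds my highest usable dose. If the curve never levels off, I will call it approximate. Only then will I choose a control dose.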